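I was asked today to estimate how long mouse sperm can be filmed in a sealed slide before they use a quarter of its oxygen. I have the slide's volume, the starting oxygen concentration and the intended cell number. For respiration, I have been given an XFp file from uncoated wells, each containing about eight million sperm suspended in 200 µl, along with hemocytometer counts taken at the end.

My answer depends on oxygen use per sperm, so I need the right denominator. The XFp reads only 2 µl, or about 80,000 of these swimmers. If I divided by eight million, I would promise about 100 times too much filming time.

I will use rate per sperm = measured rate / (final sperm per µl × 2 µl), assuming even dispersion. Then time = a quarter of the slide's oxygen / (rate per sperm × sperm in the slide).

The dense loading should be fine because mixing reoxygenates the wells, though I will confirm that in the raw traces.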